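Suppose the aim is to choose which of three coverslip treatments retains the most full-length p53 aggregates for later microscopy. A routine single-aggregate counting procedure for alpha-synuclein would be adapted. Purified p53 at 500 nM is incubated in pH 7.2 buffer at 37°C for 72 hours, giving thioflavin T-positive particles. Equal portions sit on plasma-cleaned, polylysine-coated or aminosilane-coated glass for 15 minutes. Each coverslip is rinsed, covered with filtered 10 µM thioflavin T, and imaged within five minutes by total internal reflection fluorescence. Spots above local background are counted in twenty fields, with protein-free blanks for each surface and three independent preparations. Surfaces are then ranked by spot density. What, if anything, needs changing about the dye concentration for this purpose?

I need only a ranking of surfaces, so the dye has to reveal the retained particles comparably without changing how many there are.

Thioflavin T can influence aggregation as well as report it. Here, though, it arrives after 72 hours of assembly and after the rinse has removed most soluble protein. Five minutes with so little free p53 leaves little scope for new particles. It also can't compete during attachment, which is already over.

Could free dye swamp the image? At 10 µM there are about 6,000 molecules per cubic micrometre. A diffraction-limited patch of the evanescent field is roughly 0.006 cubic micrometres, so it holds about forty, each hundreds of times dimmer than bound dye. That is negligible, as is absorption over so short a path. Dye clusters or impurities could make false spots, but the solution is filtered and each surface has its own blank.

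The dye is also a cation, so I expect more adsorption on negatively charged plasma-cleaned glass than on either amine coating, and immobilised dye can fluoresce. The blanks cover any resulting spots, and counting against local background handles a diffuse offset. Extra background noise could still hide dim particles on one surface, especially if p53 stains more weakly than alpha-synuclein. I can't exclude that from the description, but it doesn't point to a better concentration. Less dye would risk dimming those same particles, while more would raise the background. The planned images will already show whether it matters, since a ranking caused by unequal detection should shift when all surfaces face the same brightness cutoff.

I would keep thioflavin T at 10 µM on all three surfaces. My one precaution is to confirm, in those same images, that the ranking holds when the background-subtracted cutoff needed for the noisiest surface is applied to all three.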